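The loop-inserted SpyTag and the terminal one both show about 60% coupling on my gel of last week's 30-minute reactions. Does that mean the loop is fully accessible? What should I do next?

No, it shows that the loop tag can react, but one late time point can't show that it reacts as fast. Terminal SpyTag usually gets well past 60% in 30 minutes at around 10 µM, so both may have hit the same ceiling, most likely from too little active SpyCatcher or a concentration error. If the samples sat in SDS buffer before the gel, treat 60% as an upper bound, since coupling can continue even after boiling and could have narrowed a real difference.

Look at the leftover bands first. If free SpyCatcher is gone, it was limiting. If both partners remain, the reaction was unfinished or some protein is inactive.

Then run both constructs side by side at 2 µM with 6 µM SpyCatcher, for 0, 1, 3, 10, 30 and 120 minutes and overnight. Stagger the starts so that they finish together, then stop in SDS buffer, boil and load straight away. Quantify the fraction of tagged protein consumed. If both finish by the first point, dilute and use a more sensitive stain.

Matching rates and plateaus mean the loop is effectively accessible. A slower rise suggests a constrained tag, while a lower plateau suggests a misfolded or aggregated fraction, which size exclusion may remove. For a slow loop, add flexible linkers on both sides or try DogTag with DogCatcher, which was developed for loops.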